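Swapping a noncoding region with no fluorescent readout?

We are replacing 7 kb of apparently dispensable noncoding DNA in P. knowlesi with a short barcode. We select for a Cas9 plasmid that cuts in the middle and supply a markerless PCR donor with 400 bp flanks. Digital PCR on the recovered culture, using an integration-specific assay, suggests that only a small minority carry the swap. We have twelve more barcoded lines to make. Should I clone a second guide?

Extend the flanks to at least 800 bp first, and keep your guide. Each flank is about 3.5 kb from the break. In P. knowlesi the edited share declines only gradually over such distances, probably because cut parasites that fail to repair die, and longer homology wins back much of the loss. Even at 5 kb, doubling 400 bp arms can raise it severalfold, to around half. That estimate rests on little evidence, so rebuild one donor and repeat your digital PCR after recovery before making the rest.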